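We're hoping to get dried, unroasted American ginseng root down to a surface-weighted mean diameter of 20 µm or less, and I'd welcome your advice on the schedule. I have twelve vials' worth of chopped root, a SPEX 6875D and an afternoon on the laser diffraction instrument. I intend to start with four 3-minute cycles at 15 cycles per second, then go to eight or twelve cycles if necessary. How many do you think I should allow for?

Allow four, and turn the rate down to 10 cycles per second (CPS). Ginseng milled at 15 CPS in this machine has about double the mean diameter, and it stops getting finer after roughly four 3-minute cycles. Going on to twelve would use more nitrogen and still leave you above your target.

Load the vials equally, precool for 5 minutes, and grind for four cycles of 3 to 4 minutes, cooling for 1 minute in between. Expect roughly 15 µm, with a few coarse particles. Stick to 10 precisely, as 8 or 12 gives powder at least half again as coarse.

From each distribution, take D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ, and note the 90th percentile.

Size the first vial before milling the rest. If it is far coarser than expected, run duplicates at 8, 10, 12 and 15 CPS in mixed order for four 3-minute cycles, and switch only for an improvement larger than the duplicate spread. If it meets your limit, mill the other eleven the same way.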